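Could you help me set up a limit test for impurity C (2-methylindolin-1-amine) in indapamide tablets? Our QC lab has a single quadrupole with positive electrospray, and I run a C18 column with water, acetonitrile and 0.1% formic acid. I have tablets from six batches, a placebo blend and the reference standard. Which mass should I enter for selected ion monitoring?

Most analysts would enter m/z 149.1, the calculated [M+H]⁺. That could pass a contaminated batch, because this easily oxidised amine can lose two hydrogens and appear mainly as [M+H−2H]⁺, which that channel would never record.

Set 147.1 (exact mass 147.0917) as your main channel, and keep 149.1 (149.1073) as weak support. The evidence for this preference is thin and sources differ, so scan a fresh standard under gentle conditions first. Keep whichever ion gives the better reproducible signal-to-noise ratio in spiked placebo, and do not demand the weaker one near the detection limit.

Next, secure the identity by retention time. The degradant 2-methylindol-1-amine gives a protonated ion with exactly the same formula as your 147 ion, so inject that standard too if you can get it. Matching, coeluting 147 and 149 peaks suggest oxidation after the column, while a separate 147 peak points to another compound.

Before testing batches, confirm that the response and ion ratio hold steady across concentrations, in placebo and throughout a sequence.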